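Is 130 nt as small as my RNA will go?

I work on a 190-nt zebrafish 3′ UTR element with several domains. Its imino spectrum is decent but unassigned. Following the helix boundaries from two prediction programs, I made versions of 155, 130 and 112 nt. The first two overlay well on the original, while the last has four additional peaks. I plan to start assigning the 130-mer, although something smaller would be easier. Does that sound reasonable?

Keep the 130-mer as a fallback, but go shorter. The 112-mer only tells you that those particular ends are bad. Its additional peaks may come from half of a severed helix pairing somewhere new, in which case removing more can restore the native fold. Agreement between programs doesn't settle the boundaries either, since they can all predict a stem that isn't there.

Here is what I would do.

1. Take a fresh 1D imino reference of the 190-mer and use the same conditions for everything. Try 20 mM MES, pH 6.0, with 50 mM NaCl at 298 K. The mild acidity helps reveal noncanonical pairs.

2. Take 10, 20, 30 and 40 nt off both ends together, and carry on until you reach your region of interest. Count any residues added for transcription as part of the construct.

3. List gained and lost peaks separately. Even one clear gain is suspicious. Losing flank signals is fine, but losing core signals is not. For now, call a peak core if any shorter fragment shows it at the full-length position.

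4. Mix your forward and reverse primers to get asymmetric fragments in 10-nt steps, including several well below 112 nt. Watch for native peaks coming back.

5. Look for neighbours that straddle a change. If the longer has extra peaks and the shorter lacks core peaks, a good construct may lie between these two failures. Hold the shared end still and add one nucleotide at a time to the shorter. Steps of two or three can jump over the answer, because one terminal residue may support structure far away in the sequence. Afterwards, try shortening the other end.

6. Pick the shortest with the whole core set and nothing new. Overlay its imino NOESY on the 190-mer's, and test function if you can. Only then guide assignment with models that fit the noncanonical pairs you observe.

Support for this approach is narrow and comes from magnesium-free conditions, so your scan may show more forgiving ends. Matching iminos also don't prove identical tertiary structure.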